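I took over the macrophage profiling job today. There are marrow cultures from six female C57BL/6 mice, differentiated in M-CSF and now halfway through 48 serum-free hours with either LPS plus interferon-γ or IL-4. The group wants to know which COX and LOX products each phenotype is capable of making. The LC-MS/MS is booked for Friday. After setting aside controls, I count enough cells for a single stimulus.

My instinct is A23187, 2.5 µM for 15 minutes, but mouse marrow macrophages can respond feebly to that, and I might mistake poor triggering for low capacity. Filter-sterilised Staphylococcus aureus-conditioned medium should yield far more across COX and 5-, 12- and 15-LOX. I will use it at 1% v/v for 3 hours at 37 °C, in PBS plus 1 mM calcium chloride. Since labs disagree on this, I need my own check. I will divide protein-normalised amounts by those from plain-broth wells, and revisit dose and timing if they barely rise.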